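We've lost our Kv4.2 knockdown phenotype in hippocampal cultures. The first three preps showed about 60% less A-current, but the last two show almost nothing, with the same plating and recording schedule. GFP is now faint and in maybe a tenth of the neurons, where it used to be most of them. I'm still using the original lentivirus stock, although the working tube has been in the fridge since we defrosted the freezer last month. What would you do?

Your virus has most likely lost titer in the fridge. Lentivirus keeps for only about a week at 4 °C, and with a tenth of the neurons faintly green, you'd expect little knockdown.

1. Retire the working tube and thaw an aliquot that stayed at −80 °C. If the whole stock warmed during the defrost, start making or ordering more now.
2. On your next prep, compare the frozen aliquot at 0.5, 1 and 2 times your usual volume with the fridge tube on sister coverslips. For a quicker answer, put serial dilutions of both on HEK293T cells and count GFP at 72 hours, provided your promoter works there.
3. Use the lowest dose that turns about 80% of neurons green, with scrambled virus matched for titer. Confirm that the A-current reduction is back at your usual recording age.

If the frozen aliquot is also weak, make a fresh batch rather than adding much more volume, which can be toxic. If it performs well on HEK cells but poorly on neurons, check culture health and any new medium or supplement lots.

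Store future stocks in single-use aliquots at −80 °C, since each freeze and thaw costs titer. Keep your first three preps, and record the last two as failed transductions, excluded on the basis of GFP.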